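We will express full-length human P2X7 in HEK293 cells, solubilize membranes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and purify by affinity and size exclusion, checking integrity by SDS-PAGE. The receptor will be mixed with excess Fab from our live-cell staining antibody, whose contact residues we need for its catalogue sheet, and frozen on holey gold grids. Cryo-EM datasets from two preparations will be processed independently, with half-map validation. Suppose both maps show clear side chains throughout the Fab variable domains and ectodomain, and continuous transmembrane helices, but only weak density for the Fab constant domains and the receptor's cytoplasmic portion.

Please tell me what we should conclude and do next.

The weak regions lie away from the part of the structure that the catalogue sheet depends on. Fab constant domains commonly swing about the elbow and blur on averaging, while binding is carried by the variable domains, which are resolved here. The weak cytoplasmic density could reflect mobility or some disturbance in detergent, and these maps probably cannot distinguish the two. However, an antibody that stains intact live cells should recognize the extracellular surface, so neither explanation removes any expected contacts.

A more relevant risk is that extraction in 40 mM dodecyl maltoside distorts the receptor and presents a non-native surface. Clear ectodomain side chains and continuous transmembrane helices argue strongly against that, as does binding by an antibody known to recognize the receptor on cells. Proteolysis could weaken the cytoplasmic density, but substantial cleavage should appear on SDS-PAGE and would be unlikely to relocate an extracellular epitope. Overfitting or severe preferred orientation is also hard to reconcile with clear side chains on both sides of the interface in two independently processed, half-map-validated reconstructions.

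What remains is a limit on wording. The maps identify residues that touch the Fab, without ranking their contributions to affinity or establishing any effect on channel function. Mutagenesis or functional recordings would be needed for those claims, but a list of contact residues requires neither.

I would conclude, with high confidence, that the data are sufficient to define the structural epitope. Build and refine the ectodomain and Fab variable domains against each map, leaving the poorly resolved regions unmodelled, and list the contacts common to both at a stated cutoff such as 4 Å, using human P2X7 numbering and subunit identity. These can go on the sheet as contact residues determined by cryo-EM, with no further sample preparation or data collection.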